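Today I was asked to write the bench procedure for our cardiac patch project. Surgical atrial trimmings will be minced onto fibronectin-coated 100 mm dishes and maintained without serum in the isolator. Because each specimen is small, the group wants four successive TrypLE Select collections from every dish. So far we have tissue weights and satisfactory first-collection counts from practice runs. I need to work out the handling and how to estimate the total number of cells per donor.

Those counts only tell me how cells behave on a freshly coated surface. After about seven minutes in TrypLE, much of that coating may be gone, and our medium has no serum to supply other attachment proteins. If I write only "rinse and refeed", the remaining three collections could be tiny even with perfectly good tissue. The essential instruction is therefore to put fibronectin back whenever we keep the explants.

My procedure will run as follows.

1. I aspirate the medium and wash with saline free of calcium and magnesium.
2. I add 1× TrypLE Select at 37°C and stop once the outgrowth lifts, allowing seven or eight minutes at most.
3. I dilute and recover the suspension, then wash away leftover enzyme without moving the fragments.
4. I cover the dish and tissue with 10 µg/mL fibronectin in saline for 30 minutes, starting with 5 mL at 37°C.
5. I exchange that for complete serum-free medium and resume incubation.
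6. I collect again near confluence. I should allow about a week, though two to five days is possible if we hold 5% oxygen and 37°C throughout handling.

Putting 10 µg/mL fibronectin in the fresh medium could replace step 4 if isolator time is tight.

Between collections, I want to see cells flattening and moving outward. If I find clumps beside the fragments with empty plastic beyond, I will suspect adhesion before declaring the tissue spent. A time-lapse showing cells coming out and going back would support that.

I cannot give a total per donor yet. The supporting evidence is narrow, the stripping has not been measured directly, and the problem may vary with the setup. I will divide several donors' tissue by weight among refeeding alone, recoating and supplemented medium. Viable cells per milligram and the second-to-first harvest ratio will give me a basis for the budget.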